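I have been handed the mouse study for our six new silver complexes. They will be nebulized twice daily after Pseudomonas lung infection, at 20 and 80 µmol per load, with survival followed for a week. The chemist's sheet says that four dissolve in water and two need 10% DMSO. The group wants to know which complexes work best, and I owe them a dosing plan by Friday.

I am tempted to use 10% DMSO everywhere, but its effect won't cancel if it depends on dose. It could cost my soluble complexes nearly all their high-dose benefit while the sham looks normal. Those four stay in water, and each vehicle gets its own concurrent infected sham. Since the evidence is slim, I'll also bridge the four into DMSO, at both doses if possible and otherwise at 80 µmol. I'll compare their gains over the matching shams, with confidence intervals. If those disagree, I'll rank within vehicles only.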